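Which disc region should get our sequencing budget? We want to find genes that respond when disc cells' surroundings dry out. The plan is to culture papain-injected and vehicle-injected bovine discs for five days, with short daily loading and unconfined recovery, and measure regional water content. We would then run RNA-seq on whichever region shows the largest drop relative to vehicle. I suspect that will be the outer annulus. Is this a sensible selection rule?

That rule could select a region that never dried out. Vehicle-injected outer annulus can get wetter during culture while the papain group holds near its starting level. You would be sequencing digested tissue against swollen tissue and calling the result a response to drying.

Experience is mixed across labs, so see whether it happens in your hands by comparing uncultured and vehicle-cultured outer annulus from roughly five animals.

In the main experiment, randomly assign a disc from each animal to immediate day 0 sampling. Harvest the rest at the same stage of recovery. For each region, weigh about 50 mg straight away, lyophilize to constant mass, and express the lost mass as a percentage of wet mass. Compare papain with both day 0 and vehicle, including animal in the model and correcting for multiple comparisons.

Don't count on the nucleus as a fallback, because its hydration can barely move despite substantial digestion. Commit the budget to a drying question only for a region that falls below day 0.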